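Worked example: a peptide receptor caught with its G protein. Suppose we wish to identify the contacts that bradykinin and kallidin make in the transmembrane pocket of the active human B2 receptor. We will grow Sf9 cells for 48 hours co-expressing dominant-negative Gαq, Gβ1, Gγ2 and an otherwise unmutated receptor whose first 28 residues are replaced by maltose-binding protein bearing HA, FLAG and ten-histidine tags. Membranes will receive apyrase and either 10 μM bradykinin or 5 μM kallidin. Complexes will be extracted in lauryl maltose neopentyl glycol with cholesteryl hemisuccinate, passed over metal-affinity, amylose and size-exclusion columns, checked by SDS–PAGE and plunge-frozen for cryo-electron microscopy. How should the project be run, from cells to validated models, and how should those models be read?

The obvious reading is that each model will show how its peptide binds the active, Gq-coupled receptor. To get there, keep agonist present throughout purification, pool the size-exclusion peak containing receptor and all three G protein subunits, and freeze it promptly. Classify particles for intact complexes and refine each dataset separately, aiming for roughly 3 Å. Build the peptides only where density supports them, then validate geometry, local resolution and map–model agreement.

Could the maltose-binding protein undo that reading? It would have to remove part of the pocket or obstruct its entrance. In the full-length sequence, the first 28 residues lie in the flexible tail, well before the first helix and the cysteine that tethers the tail to the receptor. The remaining tail spaces the fusion away from the pocket. Both peptides normally bind at around nanomolar concentrations, so micromolar doses would saturate the receptor even after a considerable loss of affinity. An ordered peptide, an outward-displaced helix 6 and an inserted Gαq α5 helix would directly show an agonist-bound active state.

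The straightforward reading therefore holds. Expect each peptide to insert its C-terminal phenylalanine and arginine deep into the pocket, with kallidin's extra N-terminal lysine towards the extracellular entrance. Assign hydrogen bonds, salt bridges and hydrophobic contacts where side chains are resolved, and read them as the contacts of the active B2 receptor.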